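A biological marker is only known to be specific among the things against which it has been checked.

Worm researchers use a genetic switch, the rab-3 promoter, to confine gene silencing to nerves. In older animals it can also operate in the intestine, so nerves may get undeserved credit for a change in lifespan.

Microbiome researchers infer bile acid conversion from a set of bacterial genes. In short bowel syndrome, several appear even where conversion barely occurs, probably because other bacteria carry similar ones. In each case, new surroundings make the label cover too much.

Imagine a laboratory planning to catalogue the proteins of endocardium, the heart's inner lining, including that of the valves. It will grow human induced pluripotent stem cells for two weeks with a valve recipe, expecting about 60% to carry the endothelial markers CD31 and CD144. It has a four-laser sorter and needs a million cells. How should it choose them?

Those two markers are tempting, but a label that excludes distant cell types can still admit close cousins. Here the counterpart of the intestine, or the other bacteria, is blood vessel lining. It grows in the same dishes, and its proteins would enter the catalogue as endocardial.

Fetal heart data supply the distinction. Among living CD144-positive cells, keep those with LEPR and without CLDN5, and reject the vascular cells bearing CLDN5. The traditional marker NPR3 finds chamber lining but misses valves. Choose antibodies that recognise the cell's exterior, and, since experience with this sort is slight, try a small batch first.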